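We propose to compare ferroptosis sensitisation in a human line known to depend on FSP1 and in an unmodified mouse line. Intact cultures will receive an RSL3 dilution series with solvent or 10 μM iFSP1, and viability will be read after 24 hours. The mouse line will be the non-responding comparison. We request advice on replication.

Any design that relies on one species ignoring an inhibitor prompts me to ask where that selectivity was established, since it may not survive a change of assay. Purified mouse FSP1 is inhibited by iFSP1 in NADH/resazurin reactions, with an IC50 near 13 μM against 0.33 μM for human. There, 30 μM hits both, and discrimination needs a calibrated dose around 2 μM.

This proposal, however, stays in living cells at 10 μM, where iFSP1 does not sensitise rodent lines. The comparison is sound as written. Keep the dose, run at least three independent experiments on separate days, average technical wells within each, and compare the shifts in RSL3 sensitivity between lines.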